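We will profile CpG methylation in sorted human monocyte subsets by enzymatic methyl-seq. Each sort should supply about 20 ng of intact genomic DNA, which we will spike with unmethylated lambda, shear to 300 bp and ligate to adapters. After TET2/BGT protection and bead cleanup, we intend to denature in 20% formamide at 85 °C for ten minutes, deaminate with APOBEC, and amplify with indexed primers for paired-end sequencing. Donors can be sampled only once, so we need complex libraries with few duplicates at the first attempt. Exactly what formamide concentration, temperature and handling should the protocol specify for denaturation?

APOBEC needs single-stranded DNA, so this step must separate the strands and keep them apart without losing molecules. The usual formamide treatment is intended for purified, sheared genomic DNA at roughly 10 to 200 ng. Your 20 ng of intact human DNA at 300 bp fits, and nothing about monocytes should change its melting behaviour.

Could heating cost you complexity? That would concern me more with badly damaged DNA, but ten minutes at 85 °C should do little to yours. Ligation efficiency and bead recovery are likelier to set the duplicate rate. Could formamide inhibit the enzyme? The standard deamination reaction dilutes it fivefold to 4%, which is the condition the kit is designed to tolerate.

The remaining possibility is that strands stay paired or reanneal, leaving unconverted cytosines that look methylated. Heat and formamide in low-salt elution buffer should melt fragments this short, and rapid chilling limits reannealing. Your lambda spike will report overall conversion. I see no feature of these samples that calls for harsher conditions or a switch to sodium hydroxide, so I am confident the standard step is appropriate.

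Go ahead as planned. Specify 16 µl of bead-free eluate plus 4 µl of undiluted formamide, giving 20% by volume. Mix, spin briefly, and incubate at 85 °C for ten minutes in a preheated thermocycler with the heated lid on. Transfer immediately to ice and let the tubes cool fully, for about two minutes. Keeping them on ice, promptly add the water, buffer, albumin and APOBEC to a final 100 µl, then begin the normal deamination incubation.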